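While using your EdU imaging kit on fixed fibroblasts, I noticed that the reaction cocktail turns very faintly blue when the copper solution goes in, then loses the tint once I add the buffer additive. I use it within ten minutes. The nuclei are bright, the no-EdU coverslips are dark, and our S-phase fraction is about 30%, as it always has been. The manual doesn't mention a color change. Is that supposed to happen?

Yes, that is normal. The faint blue comes from copper(II), and the buffer additive reduces it to copper(I), which is essentially colorless and catalyzes the click reaction. Your bright nuclei, dark controls and steady S-phase fraction all show that the staining is working.

Carry on as you are, adding the additive last and using the cocktail within about 15 minutes, since air gradually reoxidizes the copper.

The additive is the component most likely to go off, so keep the stock in small aliquots at -20 °C and dilute it on the day. Replace it if it turns yellow or brown, or if the blue tint stops clearing.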